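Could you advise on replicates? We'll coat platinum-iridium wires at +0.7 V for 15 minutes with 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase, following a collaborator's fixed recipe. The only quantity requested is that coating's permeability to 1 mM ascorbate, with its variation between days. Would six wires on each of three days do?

You're trapping a catalyst in a film grown from dilute precursor, which can give a good seal with little inside, for reasons still unproven. For glucose oxidase, 10 mM monomer can mean about fiftyfold less sensitivity than 300 mM, despite more enzyme per monomer. Labs disagree, so anyone choosing a recipe for glucose sensing should check that.

To mislead you, though, the loss would have to enter your result. Ascorbate is oxidised directly at the metal, and you're characterising this coating as it is, whatever it holds.

So go ahead with six wires a day, making a fresh bath each day. Measure every wire in 1 mM ascorbate before and after coating, and divide the coated current by the bare current. Expect a few tenths of a percent, and report each day's mean and spread.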